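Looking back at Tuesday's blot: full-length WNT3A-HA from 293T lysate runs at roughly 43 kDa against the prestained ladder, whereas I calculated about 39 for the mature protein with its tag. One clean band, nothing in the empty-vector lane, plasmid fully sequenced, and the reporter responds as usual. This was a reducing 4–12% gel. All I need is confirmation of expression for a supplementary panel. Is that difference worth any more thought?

No, that's about where I'd expect it to run. WNT3A carries two N-linked glycans, each typically adding 2 to 3 kDa, which is enough to explain the gap. Prestained ladders are also only approximate, and their apparent sizes shift with the gel and running buffer.

A single band that's absent from the empty-vector lane, from a sequenced plasmid that activates your reporter, is ample confirmation of expression. I'd use Tuesday's blot as it is.

For the panel, show the empty-vector lane alongside, mark the ladder positions on either side of the band, and keep the uncropped scan, since many journals ask for it. The legend could say, "WNT3A-HA migrates at approximately 43 kDa (predicted mature mass 39 kDa), consistent with N-linked glycosylation."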